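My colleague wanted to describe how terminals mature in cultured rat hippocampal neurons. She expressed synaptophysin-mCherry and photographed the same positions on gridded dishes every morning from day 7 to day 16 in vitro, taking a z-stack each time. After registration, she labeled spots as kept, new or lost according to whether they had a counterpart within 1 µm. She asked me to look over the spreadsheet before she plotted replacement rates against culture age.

Registration aligns the dish, but it cannot hold vesicle clusters still inside an axon. Immature clusters can slide along, break apart and join together over minutes. Her spreadsheet enters a displaced cluster as both lost and new, exaggerating replacement. If younger cultures have more movement, the plot will suggest stabilization even with unchanged turnover. Selecting big spots would not rescue it, because those can move as well.

I recommended using the morning images for totals only. She should count each fixed volume with identical detection settings, drop sessions in which mean spot intensity shifts, and divide count by volume. She can then plot 100 × (D₂ − D₁)/D₁ for each field, where D is that density, and label it net change.

For individual behavior, she needs young and older cultures filmed at two stacks a minute for up to half an hour, with moving fractions scored by size and splits and mergers tallied separately. This advice rests on limited observations in mouse cortex, so the films are also her check that it carries over to culture.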